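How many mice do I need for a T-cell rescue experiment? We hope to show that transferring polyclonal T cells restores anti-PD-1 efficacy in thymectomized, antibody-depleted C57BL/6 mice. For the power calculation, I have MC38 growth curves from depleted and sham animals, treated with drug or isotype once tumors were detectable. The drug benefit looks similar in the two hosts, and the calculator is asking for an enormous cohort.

You need a deficit to rescue before you can size this experiment. Newly detectable MC38 can respond with very few T cells, leaving transferred cells little to improve.

Begin with a size pilot of anti-PD-1 alone versus isotype, using both hosts and including 100–200 mm³. Such tumors respond in normal mice in some laboratories but not others, for unknown reasons. Keep any size that distinguishes the hosts.

If none does, as when large tumors resist even in shams, chemoradiotherapy can open a gap, with only shams benefiting from blockade. It probably supplies antigen and turns lymph node expansion into the bottleneck. This has little independent confirmation, so try it at small scale:

1. Prepare hosts with 200 µg intraperitoneal anti-Thy1.2, followed by thymectomy one week later and six weeks of recovery. Verify T-cell counts under 20% of normal.
2. Place 100,000 MC38 cells under the thigh skin.
3. When length × width²/2 reaches 100–150 mm³, randomize within host to drug or isotype.
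4. On that day, day 0, shield the body and give all four arms 12 Gy to the tumor, plus one intraperitoneal 4 mg/kg cisplatin dose.
5. Inject antibodies intraperitoneally at 10 mg/kg on days 2, 5 and 8.
6. Record volumes three times a week to the approved humane endpoint, then fit a mixed model of log volume with a host × treatment × time term.

Isotype-treated shams should regrow after a delay, and anti-PD-1 should clearly improve on that. If it does not, you cannot judge the hosts. Equal benefit in both calls for a tougher setting. Report everything you try.

Once the gap reproduces, simulate power using your pilot's variability and the smallest fraction of that gap worth restoring. Any rescue under this regimen would apply to blockade following chemoradiotherapy.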